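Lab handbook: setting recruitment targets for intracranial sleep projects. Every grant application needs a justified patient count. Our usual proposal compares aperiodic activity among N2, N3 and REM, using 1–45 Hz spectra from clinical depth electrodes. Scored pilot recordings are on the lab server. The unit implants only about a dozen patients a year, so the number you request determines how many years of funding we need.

1. Fit pilot spectra with log10 P = b − log10(k + f^χ) plus peaks, because straight lines confuse bend position with steepness.
2. Choose knee frequency, k^(1/χ), as the endpoint, because it drops in N3 while χ barely moves between these stages. Effect sizes borrowed from broadband or 30–45 Hz slopes would promise an exponent difference you are unlikely to find.
3. Calculate paired-test sample size from patient-level knee differences between N3 and each other stage, because regional summaries can overstate power.
4. Budget extra patients and check χ in the pilot, because these expectations remain tentative.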